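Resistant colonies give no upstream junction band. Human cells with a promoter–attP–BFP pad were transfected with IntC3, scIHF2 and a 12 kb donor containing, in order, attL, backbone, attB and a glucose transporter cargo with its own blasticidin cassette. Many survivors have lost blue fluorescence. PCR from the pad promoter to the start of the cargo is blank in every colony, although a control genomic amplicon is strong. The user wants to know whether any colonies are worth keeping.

Most people first adjust the annealing temperature and then repeat the transfection. Neither helps if the primers were designed for the wrong product, so keep the colonies.

The likely cause is that IntC3 used attL, which it favors over attB on such donors, and carried the backbone in with the cargo. The resulting order is promoter, attP, backbone, attB, cargo, attL and BFP. Your primers would then be several kilobases apart.

To check, replace the cargo primer with one near the start of the backbone, facing the promoter. Amplify separately from the cargo's last segment into BFP. In parallel, cover both ends of the predicted attB and backbone-free products, as the attL bias is not established for every pad. Expect plenty of true negatives, because resistance and color loss do not prove targeting.

Subclone any positives and read both junction sequences. Then confirm the internal arrangement by PCR and copy number by a Southern blot reaching into neighboring genomic DNA. If your design requires entry at attB, rebuild the donor without attL.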